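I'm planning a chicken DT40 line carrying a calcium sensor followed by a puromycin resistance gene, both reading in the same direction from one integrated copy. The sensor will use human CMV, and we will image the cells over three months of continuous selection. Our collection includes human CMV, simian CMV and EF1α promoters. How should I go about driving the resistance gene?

Whatever you put there will form a pair with the first promoter, one on each side of the sensor, through a great many divisions. When flanking sequences share ancestry and direction, they can recombine into one and discard the middle. Modest overall similarity may not prevent this, probably because a few well-conserved stretches are enough.

With either CMV promoter in second place, the product would be a hybrid promoter driving resistance alone. Those cells would survive puromycin, and might spread if the sensor slows growth. You could then mistake a resistant culture for one that still carries the sensor.

I can't give a rate for a DT40 chromosome, and it may be low. My concern comes from adenoviral vectors, where human and simian CMV, only about 61% identical, can recombine so readily that the gene between them is almost gone in three passages. The evidence is narrow, but it means that a diverged homologue can't be assumed safe.

Use EF1α, which is unrelated to CMV, and give the cassettes different polyadenylation signals. Freeze early vials, then compare sensor copies with resistance gene copies by digital PCR at the start and after three months. An intact line should stay at one to one.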